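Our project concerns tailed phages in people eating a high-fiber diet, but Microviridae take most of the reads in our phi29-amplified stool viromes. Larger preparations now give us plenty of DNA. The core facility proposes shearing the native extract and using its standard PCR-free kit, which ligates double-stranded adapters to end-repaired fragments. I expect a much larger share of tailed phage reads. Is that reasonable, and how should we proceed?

Your expectation is sound, and you can accept the facility's proposal. Dropping phi29 can fail to reduce Microviridae when the replacement is tagged random reverse transcription followed immediately by PCR. That workflow picks up single-stranded genomes even without a second-strand step, possibly because leftover primer adds the second tag. Your kit needs duplex ends for ligation and involves no random priming, so single-stranded genomes will enter the library poorly.

Measure the input with a fluorescent assay selective for double-stranded DNA, prepare the libraries as the kit directs, and include an extraction blank. Assemble the reads, map them to your contigs together with a gut virus catalog, and compare diets using only libraries made the same way.

The effect of changing workflows differs among labs, so check the gain in a few donors who already have phi29 data before fixing sequencing depth. Describe the result as a double-stranded DNA virome, because scarce Microviridae reads will not mean that those phages were scarce in the stool.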